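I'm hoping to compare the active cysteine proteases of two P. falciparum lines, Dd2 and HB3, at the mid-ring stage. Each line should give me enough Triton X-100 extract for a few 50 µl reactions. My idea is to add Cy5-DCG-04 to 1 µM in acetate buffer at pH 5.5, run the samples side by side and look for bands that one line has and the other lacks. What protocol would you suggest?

Only a few of the proteins that standard Cy5-DCG-04, an ethyl ester, labels in ring-stage Triton extracts are active cysteine proteases. The rest still label when the inhibitor ALLN is present, so a band peculiar to Dd2 might have nothing to do with protease activity.

The key change is to pretreat the probe with NaOH, which cuts down this background. Combine 2 µl of 1 mM DMSO stock with 16 µl of water and 2 µl of 100 mM NaOH. Let this mixture, now 10 mM NaOH and 10% DMSO, stand for 1 h, and use it for both lines.

Meanwhile, set out two reactions per line, and give one of each pair 10 µM ALLN for 30 min. Add 0.5 µl of treated probe to each 50 µl reaction to reach 1 µM. After 1 h at room temperature and pH 5.5, load equal protein from all four on a single SDS-PAGE gel and image the Cy5.

Some background can survive the treatment, so compare Dd2 with HB3 using only the bands that vanish with ALLN.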